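Why would two proteins that work together come off a column apart? From my reading, if they bind through opposite charges, even modest salt can weaken their grip while the column dilutes and separates them. What I take from this is that a procedure can consistently destroy the evidence it was meant to collect.

Now to my own job.

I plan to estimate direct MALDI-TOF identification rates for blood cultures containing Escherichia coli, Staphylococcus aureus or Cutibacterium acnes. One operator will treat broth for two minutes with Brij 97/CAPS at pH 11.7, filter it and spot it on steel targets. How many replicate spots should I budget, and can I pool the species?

All my replicates sit downstream of one separation, and repetition cannot restore what that removes. My buffer and filter resemble the salt and column, though I would lose cells instead of a pairing. More spots might rescue poor transfers, but a pooled rate could conceal a species that always fails.

C. acnes may be that species. Its thick wall doesn't assure recovery, and it is reportedly lysed by this buffer and lost at the filter, as Neisseria meningitidis often is. Other groups get mixed results, so I need my own check. I'll first run seeded blood bottles for each species, alongside its colonies. Those that pass get duplicate spots and separate rates. If C. acnes fails only directly, the spare budget goes on anaerobic subculture of untreated broth.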